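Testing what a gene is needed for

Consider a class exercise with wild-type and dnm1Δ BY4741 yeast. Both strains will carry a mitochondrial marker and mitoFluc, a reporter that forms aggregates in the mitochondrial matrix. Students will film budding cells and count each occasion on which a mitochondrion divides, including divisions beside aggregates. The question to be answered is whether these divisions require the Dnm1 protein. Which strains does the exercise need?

The two planned strains are enough. The single deletion misleads when aggregate retention is used to judge the importance of fission. In BY4741 with mitoFluc, dnm1Δ holds aggregates in mitochondrial nets and passes fewer to buds, whereas tubular cells also lacking the fusion gene FZO1 pass them on more often than wild type.

Here, however, division itself is being counted, and removing Dnm1 alone directly tests whether it is required. Film both strains under identical conditions, count divisions per cell per minute, and compare wild type with dnm1Δ as planned.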